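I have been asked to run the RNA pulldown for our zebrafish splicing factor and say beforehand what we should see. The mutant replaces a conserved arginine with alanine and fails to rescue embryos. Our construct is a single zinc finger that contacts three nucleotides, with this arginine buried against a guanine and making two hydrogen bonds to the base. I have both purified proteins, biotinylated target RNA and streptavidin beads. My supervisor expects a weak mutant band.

Is there any reason to disagree? I would hesitate if the arginine made one peripheral phosphate contact in a long, tightly binding channel. The other contacts could then keep Kd well below the reagent concentrations, leaving a strong band despite the failed rescue. Labs have had mixed results with such mutants, so even that would need testing.

This finger touches only three nucleotides, though, and the arginine is buried and reads a base. Alanine removes a central part of a small interface, with little left to compensate. I expect a large affinity loss and probably faster escape during washing. I will write down the same prediction as my supervisor, a faint or absent band.

The ordinary experiment will do. I will use equal amounts of the two proteins, wash them identically, include beads without RNA and run inputs beside eluates. After subtracting background, I will divide each eluate signal by its input and read reduced recovery as impaired binding. To check the size of the loss, I can titrate each protein against trace RNA in a gel shift.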